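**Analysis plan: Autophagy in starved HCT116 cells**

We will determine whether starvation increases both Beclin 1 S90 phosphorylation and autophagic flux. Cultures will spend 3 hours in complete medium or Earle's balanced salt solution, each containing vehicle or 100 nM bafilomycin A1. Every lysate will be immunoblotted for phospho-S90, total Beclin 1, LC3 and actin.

The signaling endpoint will be P(starved, vehicle)/P(fed, vehicle), where P is phospho-S90 over total Beclin 1. Bafilomycin lanes are excluded because this exposure itself induces phosphorylation in fed cells, so a treated reference could understate the response. We will report P(fed, bafilomycin)/P(fed, vehicle) separately.

Prevention by N-acetylcysteine tentatively links the drug effect to reactive oxygen species. We will verify this in additional fed cultures pretreated at 5 mM for 1 hour, with and without subsequent bafilomycin.

Flux in each medium will be actin-normalized LC3-II with drug minus that without.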